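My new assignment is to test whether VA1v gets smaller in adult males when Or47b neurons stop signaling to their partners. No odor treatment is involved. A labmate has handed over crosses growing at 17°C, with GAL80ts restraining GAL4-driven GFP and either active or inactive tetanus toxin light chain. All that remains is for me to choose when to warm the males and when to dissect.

I should age the males about eight days at 17°C, induce at 27.5°C, and dissect four days later. Active toxin can itself damage axons, more so in younger flies and at higher expression. Ten days at 30°C might therefore shrink VA1v through injury, while my inactive controls looked perfectly healthy. The gentler schedule is only a starting point, so I will score coded brains for beading, breakage and loss, and test the block by imaging projection neurons. Then I will compare raw volumes at the lowest dose that silences.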